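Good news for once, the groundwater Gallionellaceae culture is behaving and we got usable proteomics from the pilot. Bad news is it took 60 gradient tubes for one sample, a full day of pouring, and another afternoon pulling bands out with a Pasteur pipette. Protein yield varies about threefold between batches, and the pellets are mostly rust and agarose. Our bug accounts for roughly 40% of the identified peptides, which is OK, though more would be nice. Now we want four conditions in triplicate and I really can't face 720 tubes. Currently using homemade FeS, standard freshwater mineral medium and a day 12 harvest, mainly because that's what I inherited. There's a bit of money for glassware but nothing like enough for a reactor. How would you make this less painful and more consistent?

I'd move to agarose-free liquid cultures in bottles, fed with ferrous chloride. That removes the pouring, the band picking and the homemade FeS, which is probably a major source of your variation.

Start with 400 mL of your usual medium in 1 L bottles with butyl septa, buffered with bicarbonate and CO2 to your current pH. Add sterile air to give 1 to 2% headspace oxygen, inoculate at 5%, and feed 200 to 500 µM Fe(II) from an anoxic stock. Replenish oxygen daily and iron whenever ferrozine shows it is nearly gone, with gentle mixing. Small, frequent doses give you more cells per unit of rust. If the culture dislikes this, use a shallow liquid layer over an FeS agarose plug, with one FeS batch for the whole experiment. Set that plug slanted on a plain agarose base, leaving a bare shelf beside it, because cells sink with their oxides and get almost no oxygen on the FeS itself. Check that oxygen at the shelf is close to your groundwater's.

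Run three pilot bottles first, following growth by qPCR every day or two and iron consumption against an uninoculated bottle. Day 12 may well be stationary phase, so harvesting in late growth could improve both consistency and your 40% share. Dropping agarose should also leave less food for heterotrophs. Let the pilot protein yield set your volume, aiming for 10 to 20 µg per sample unless your facility wants more.

Harvest by cold centrifugation, lyse in hot SDS with bead beating, and clean up with S-Trap or SP3. Iron oxides bind protein, so split one pellet and test whether a brief ammonium oxalate wash before lysis improves recovery. It can also damage cells, so keep it only if identifications rise.

For the real experiment, run three blocks, each with its own inoculum and all four conditions, so that batch effects don't masquerade as treatment effects. Harvest at matched growth stages, freeze the pellets at minus 80°C and extract them together. With luck, that means 12 to 24 bottles. Keep a few gradient tubes going as insurance until the liquid culture has survived three transfers.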